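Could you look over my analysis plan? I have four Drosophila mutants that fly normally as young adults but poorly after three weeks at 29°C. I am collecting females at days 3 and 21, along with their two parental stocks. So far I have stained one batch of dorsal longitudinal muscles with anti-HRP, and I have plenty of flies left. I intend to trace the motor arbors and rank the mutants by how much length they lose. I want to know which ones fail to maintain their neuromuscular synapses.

Rank them by loss of synaptic markers. HRP stains neuronal membrane whether or not its synapses are intact, and in mutants like yours, deteriorating arbors often hold their length or grow. Ranking by shrinkage could miss all four.

Stain the remaining flies at both ages for HRP, presynaptic Synapsin and postsynaptic dPak, leaving the primaries on for 48 hours at 4°C. Image the same region of fiber D to the same depth every time.

Pick out boutons using only HRP, so that those lacking Synapsin still get counted. Fix thresholds from young controls, then calculate 100 × positive boutons / all boutons for each marker. These two percentages are your main result. Report length, bouton counts and density alongside them, allowing for length to move either way.

Test each mutant against its own parental stock with a genotype-by-age interaction, because backgrounds can change too. A steeper marker decline in the mutant supports a maintenance defect, though you need flight scores to relate it to function. The evidence for growth is limited, so pilot one line first.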